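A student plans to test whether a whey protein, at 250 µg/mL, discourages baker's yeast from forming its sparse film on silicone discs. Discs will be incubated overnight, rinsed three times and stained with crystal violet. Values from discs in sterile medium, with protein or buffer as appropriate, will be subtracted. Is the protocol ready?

The protocol assumes that an additive leaves the same mark on a bare surface as on an inhabited one. Where living cells lessen that mark, the bare surface overstates the correction. Here, whey protein might coat sterile silicone and trap more dye than it does among yeast, making the treated film seem smaller than it is. For yeast on silicone this is only a suspicion.

In bacterial plate assays, however, protein alone can stain more than a culture with protein, and subtracting it creates false inhibition. The student should therefore plot all four groups uncorrected, use the sterile buffer discs to blank both yeast groups, and report the extra staining of protein-only discs separately. If those discs clearly exceed the treated yeast discs, they are invalid as a blank. A lower reading does not prove them valid, so any conclusion that depends on the blank needs counts of attached cells.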